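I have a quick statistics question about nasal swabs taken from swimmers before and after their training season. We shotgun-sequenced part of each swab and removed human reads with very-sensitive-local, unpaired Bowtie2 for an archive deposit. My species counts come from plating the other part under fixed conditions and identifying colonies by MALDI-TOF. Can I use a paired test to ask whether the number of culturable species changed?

Yes, you can. Those Bowtie2 settings matter when richness is calculated from the filtered reads, where Sylph counts in host-rich samples can drop by roughly two-thirds while composition looks steady. Your counts come from colonies, so the read filter cannot have touched them.

Subtract each swimmer's preseason count from their postseason count. Use a paired t-test if the differences are reasonably normal, or a sign test if they are badly skewed. Report the change in culturable richness with a confidence interval. No reads need reprocessing for this question.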